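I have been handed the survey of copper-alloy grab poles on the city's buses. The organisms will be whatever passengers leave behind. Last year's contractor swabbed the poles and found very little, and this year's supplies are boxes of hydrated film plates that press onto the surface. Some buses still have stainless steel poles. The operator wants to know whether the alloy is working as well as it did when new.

My main worry is that changing the sampler could look like failure of the alloy. On copper, pressed gel can grow 100–1,000 times more colonies than swabs, though they come out nearly level on steel. Injured cells probably recover on gel and die during swabbing and elution. I cannot bridge the years with a small allowance for cells stuck in the tip.

First, I will order swabs and reproduce the contractor's procedure. Only swab results can be compared directly with last year's.

Second, I will use both methods on separate, equal patches of each pole, alternating their positions. I will include steel poles from similar routes and match time since service and cleaning, medium and incubation.

Third, I will plate all the swab liquid and enlarge both patches if needed. A blank means below detection. If I substitute the detection limit, the resulting gap is a lower bound.

Fourth, I will calculate G = mean log10(contact count) − mean log10(swab count) for each metal. G(alloy) − G(steel) estimates the part attributable to copper. I need this separately for each alloy product before converting anything.

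Fifth, I will check the result. A large gap on steel would point to a collection problem. Splitting one swab's liquid between film and agar will show whether the medium matters.

Sixth, I will calculate mean log10(steel count) − mean log10(alloy count) within each method, label both figures and never pool them. Comparing efficacy across years also requires last year's steel counts, so I will ask for those.

I should not assume the laboratory-sized gap applies on buses. Its evidence base is narrow, and spores, copper-tolerant organisms or freshly deposited cells may shrink it. My paired samples will tell me. I also cannot say which count better represents what reaches a passenger's hand.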